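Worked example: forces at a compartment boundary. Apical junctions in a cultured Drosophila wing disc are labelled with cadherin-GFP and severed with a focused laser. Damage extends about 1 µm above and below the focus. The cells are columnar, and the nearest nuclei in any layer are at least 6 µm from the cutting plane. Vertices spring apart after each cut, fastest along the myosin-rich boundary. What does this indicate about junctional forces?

Movement after ablation reflects everything within the damaged volume. In flat, overlapping epithelia, that volume can include a nucleus beneath the junction, and such hits are associated with outward movement that resembles tension. Here the damage reaches 1 µm and the nuclei are at least 6 µm away, so no nuclear marker is needed. Read the recoil as tension in the ordinary way. Track vertex separation, calculate its initial rate, and compare junction types across discs. Assuming similar drag, faster recoil indicates greater tension at the boundary.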